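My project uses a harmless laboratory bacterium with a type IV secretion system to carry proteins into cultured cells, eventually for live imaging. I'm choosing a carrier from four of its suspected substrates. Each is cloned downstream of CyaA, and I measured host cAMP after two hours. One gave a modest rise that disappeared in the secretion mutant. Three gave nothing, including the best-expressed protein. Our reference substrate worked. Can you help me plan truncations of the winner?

Hold the truncations, because you may not have found your best carrier. So far you have ranked four particular fusions, and the three negatives are inconclusive. Although most known type IV signals lie near the C-terminus, certain substrates are delivered well only when CyaA is attached there. High expression offers no assurance that a fusion can be exported.

First, clone all four upstream of CyaA, in frame and without an intervening stop codon, keeping your vector and promoter. Next, blot all eight fusions and assay them together in wild type and the mutant. Include the reference substrate, and take background from unexposed cells and reporter-only bacteria.

Then give each fusion its own verdict, looking for a repeatable rise above background that clearly shrinks in the mutant. Never pool a protein's two orientations. Where both are expressed but silent and the controls work, record "translocation not detected in either orientation at two hours".

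Finally, truncate whichever fusion performs best. Little is known about how often switching ends rescues a candidate, so let this comparison decide.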